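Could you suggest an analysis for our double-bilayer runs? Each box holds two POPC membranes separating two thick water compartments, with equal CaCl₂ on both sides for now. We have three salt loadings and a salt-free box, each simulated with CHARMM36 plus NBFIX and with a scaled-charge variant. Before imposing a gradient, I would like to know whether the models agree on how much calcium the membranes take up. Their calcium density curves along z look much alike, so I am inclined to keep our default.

Hold off until you have counted the ions that touch lipid oxygens. Water reaches well into the headgroups, so a fully hydrated calcium can occupy the same z as a coordinated one. NBFIX discourages the contact while letting the ion stay at that depth. On POPC, expect it to bind far less despite the matching curves.

1. Select every phosphate and ester carbonyl oxygen.
2. Locate the first minimum of the calcium–oxygen radial distribution function in each model. It should be near 0.325 nm. Use it as your cutoff, and make sure nudging it hardly changes the answer.
3. In every frame, count ions within that distance of any selected oxygen, using periodic distances. An ion bridging three lipids still counts once.
4. Average over frames and divide by all the lipids, which here means four leaflets.
5. Calculate bulk concentration as 55.5 M × ions/waters in the middle of the compartments, checking that the two agree. Equal loadings leave different concentrations when uptake differs.
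6. Plot bound calcium per lipid against that concentration, one point per run, with an experimental isotherm if you have one. Charge scaling should fall somewhat low and NBFIX much lower.

For independent support, compute S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, with θ measured from the membrane normal. Subtract the salt-free values and compare with NMR shifts at the same bulk concentration. Too small a shift points to underbinding.

Check also that individual ions attach and leave repeatedly, because trapped ions give a steady count without equilibrium. Keep your density curves for questions about the diffuse layer, which contacts miss. If you later add phosphatidylserine, include its carboxylate oxygens and compare both models afresh, since NBFIX need not bind less there.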